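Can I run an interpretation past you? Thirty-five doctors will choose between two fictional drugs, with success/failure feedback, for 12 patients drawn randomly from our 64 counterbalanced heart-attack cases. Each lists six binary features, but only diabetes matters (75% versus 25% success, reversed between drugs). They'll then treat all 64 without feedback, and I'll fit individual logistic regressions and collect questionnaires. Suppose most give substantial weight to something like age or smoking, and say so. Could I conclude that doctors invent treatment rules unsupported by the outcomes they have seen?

No, not from that result alone, because the outcomes they saw may well support those rules.

Your 64 cases are counterbalanced, but a random 12 won't be, and each doctor only sees the result of the drug they chose. With 12 observations, chance correlations between a feature and which drug appears better have a standard deviation of roughly 0.3, while the real diabetes effect corresponds to about 0.5. With five irrelevant features, most doctors will meet at least one moderately convincing false predictor, and for a sizeable minority it will match or beat diabetes. Someone learning perfectly sensibly could therefore weight smoking and tell you so. The 64 test choices just measure that rule precisely, and the questionnaire confirms that they hold it.

I'd feed each doctor's actual patients, choices and outcomes to a Bayesian learner, run it on the test cases, and compare its weights with theirs. Weight beyond what their own history justifies would support your claim. Substantially longer training would also shrink the chance correlations.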